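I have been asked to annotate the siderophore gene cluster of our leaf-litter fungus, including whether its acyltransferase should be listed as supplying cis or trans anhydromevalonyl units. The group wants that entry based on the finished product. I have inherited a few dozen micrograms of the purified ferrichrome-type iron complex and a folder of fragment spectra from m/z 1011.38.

My annotation depends on the product's geometry, and those spectra won't settle it, since bound iron makes the isomers fragment alike. I need to remove the metal with 8-hydroxyquinoline and collect fresh MS/MS on [M+H]⁺, 958.47. If internal hydroxyornithine leaves readily (130.074 Da) and all three acyls stay, I'll propose trans. If acyls mostly peel off successively (112.052 Da each), I'll propose cis. I must check accurate mass, because cis weakly loses 130.063 Da. The rule has little precedent, so anything ambiguous waits for standards.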